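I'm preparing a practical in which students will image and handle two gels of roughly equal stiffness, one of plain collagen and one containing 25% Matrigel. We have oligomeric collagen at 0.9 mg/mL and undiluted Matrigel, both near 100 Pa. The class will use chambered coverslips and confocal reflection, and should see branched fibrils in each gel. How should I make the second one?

The simplest route, combining the stocks by volume, lowers the concentration of both networks, and gels can soften sharply when that happens. With your materials, blends containing 50–75% Matrigel end up softer than either ingredient, with fewer and shorter fibrils. Probably too little connected collagen remains, and the diluted Matrigel cannot make up for it.

That outcome takes a large replacement of collagen, though, and your only blend stops at a quarter. For this collagen type and concentration, 25% Matrigel lies on the plateau where stiffness and a branched network are retained. Those are the two things your class needs.

Go ahead with ordinary volume mixing. On ice, combine three parts neutralised collagen with one part Matrigel, giving about 0.68 mg/mL collagen. Mix gently, fill the chambers, and let them set for 30 minutes at 37 °C.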